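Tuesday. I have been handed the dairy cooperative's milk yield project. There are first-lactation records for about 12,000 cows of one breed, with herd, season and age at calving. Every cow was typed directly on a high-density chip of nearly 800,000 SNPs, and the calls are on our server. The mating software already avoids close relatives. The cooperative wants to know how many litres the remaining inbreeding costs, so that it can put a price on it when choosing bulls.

The recessive alleles behind inbreeding depression appear to be mostly rare, whereas chip SNPs are mostly common. I therefore need a measure that reflects variants I cannot see. Long homozygous runs should do that, since the whole segment comes twice from one ancestor.

F_UNI would be quicker, but it also counts coincidental matches at common SNPs. That noise would multiply my slope by about var(F_ROH)/var(F_UNI). If the ratio is a half, I would price inbreeding at half its cost, and the more outbred these cows are, the worse it gets.

So I'll filter the autosomal calls at 5% minor allele frequency and 3% missingness, skip pruning and imputation, and find runs over 1.5 Mb. Those are human settings, which I must revalidate for cattle. Summed run length divided by bovine autosomal length gives F_ROH. I'll regress yield on it with herd, season, age and ten principal components.

Other groups' results don't all agree, so I'll also fit the two measures together. If F_ROH doesn't take most of the effect, I should reconsider whether common variants matter here.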